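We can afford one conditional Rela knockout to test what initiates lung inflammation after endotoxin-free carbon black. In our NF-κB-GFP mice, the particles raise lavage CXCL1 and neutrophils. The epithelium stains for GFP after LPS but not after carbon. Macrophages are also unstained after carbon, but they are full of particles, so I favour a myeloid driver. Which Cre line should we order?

Hold the order until you have identified the responders by qPCR. Mild sterile stimuli can leave every cell GFP-negative even when LPS stains well, so your epithelium remains a candidate. Particle uptake does not establish activation.

Purify type II cells and macrophages 3, 6 and 12 hours after carbon, vehicle or LPS, with at least four independent preparations each. Measure Cxcl1, Cxcl5, Tnf, Nfkbia and Nfkbiz. Choose the driver for the population in which several targets reproducibly exceed its own vehicle values, regardless of GFP. The knockout can then test initiation.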